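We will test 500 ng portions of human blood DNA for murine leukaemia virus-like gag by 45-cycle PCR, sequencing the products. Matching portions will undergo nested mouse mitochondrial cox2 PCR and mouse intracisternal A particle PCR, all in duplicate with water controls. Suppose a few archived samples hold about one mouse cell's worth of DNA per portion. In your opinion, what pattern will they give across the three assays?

I'll start with copy numbers. One mouse cell contributes roughly 6 pg of DNA, carrying dozens of endogenous MLV-like proviruses, a couple of thousand IAP elements and usually hundreds to thousands of mitochondrial genomes. All three targets should therefore be amplifiable, even among about 75,000 human cells' worth of DNA.

If I ended up wrongly claiming infection despite clean water controls, what would have happened? Mouse DNA would have entered during extraction or storage, which those controls never experienced, and both mouse assays would have missed it. Could cox2 fail? It could if the contaminant were badly degraded or mostly nuclear, but that needs roughly a hundredfold loss of usable copies, and nothing here suggests it. IAP would have to fail too, which I find very unlikely, since it travels in the same nuclear DNA as gag and greatly outnumbers it.

So I expect those samples to be positive in all three assays, generally in both duplicates, with negative water controls. IAP should be the most robust, while gag, the scarcest target, might occasionally drop out. The gag sequences should resemble endogenous mouse proviruses, possibly with mixed bases, and I would read the pattern as mouse DNA contamination.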